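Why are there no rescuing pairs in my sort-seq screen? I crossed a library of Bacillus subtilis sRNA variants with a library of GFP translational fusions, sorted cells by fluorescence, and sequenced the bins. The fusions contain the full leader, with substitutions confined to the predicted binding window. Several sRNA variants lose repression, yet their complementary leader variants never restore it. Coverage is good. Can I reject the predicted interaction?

Not yet. Those sRNA bases may also pair outside your window. Each variant would then lose two contacts, and no library member would repair both, whatever the coverage.

Mask the window and scan the leader and early codons for complements to the 10–15 bases around your sRNA changes, accepting wobbles and weak matches. Compensate candidate sites separately and jointly. Test each fusion with both wild-type and mutant sRNA, dividing its empty-vector fluorescence by its fluorescence with sRNA. If only joint compensation switches specificity, both sites contribute. Until then, your screen is inconclusive.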